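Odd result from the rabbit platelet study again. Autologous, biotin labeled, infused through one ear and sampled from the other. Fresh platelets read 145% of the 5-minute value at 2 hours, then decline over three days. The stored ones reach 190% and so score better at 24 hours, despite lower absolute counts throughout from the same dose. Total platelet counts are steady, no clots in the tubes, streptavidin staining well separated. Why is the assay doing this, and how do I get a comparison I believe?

Most likely, your platelets are temporarily sequestered in the spleen and liver, then released. That makes the 5-minute value too low a baseline. Stored platelets are held back more, so dividing by it flatters them.

Report recovery of the injected dose instead: labeled platelets per mL times blood volume (about 55 to 60 mL/kg), divided by labeled platelets infused. Compare 24-hour recovery and area under the curve, and estimate survival from the decline after the peak. You can reanalyze your existing data this way, and fresh should come out ahead.

Next time, keep an aliquot of each infusate to measure count and labeled fraction, and sample at 1, 2, 4 and 6 hours to locate the peak.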